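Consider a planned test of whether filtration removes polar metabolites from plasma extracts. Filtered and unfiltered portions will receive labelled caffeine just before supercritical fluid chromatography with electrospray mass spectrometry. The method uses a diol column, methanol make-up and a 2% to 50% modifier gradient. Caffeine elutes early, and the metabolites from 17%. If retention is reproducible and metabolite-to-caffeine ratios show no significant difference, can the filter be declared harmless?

The comparison relies on a benchmark recorded under different conditions from the targets. Whatever affects only a benchmark is carried into the corrected values, where it can mask a real difference. Protein sensors suffer in this way when a control electrode's voltage rises, for reasons still unknown, and subtracting it erases a true signal.

Here the masking would come from noise. Caffeine emerges in mostly CO2, where probable pulsing of the spray can scatter areas by around 15%, notwithstanding make-up flow and good retention. A filter that removes a tenth of each metabolite could therefore be wrongly approved.

Inspect caffeine's raw areas, and try a start of about 13%, a few points beneath the first metabolite. Improvement is not assured, so compare area and ratio precision over six spiked-extract injections at each start, checking that separation survives. If caffeine fails to clear the solvent front or still degrades precision, use a standard eluting among the analytes. Then repeat the filter comparison.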